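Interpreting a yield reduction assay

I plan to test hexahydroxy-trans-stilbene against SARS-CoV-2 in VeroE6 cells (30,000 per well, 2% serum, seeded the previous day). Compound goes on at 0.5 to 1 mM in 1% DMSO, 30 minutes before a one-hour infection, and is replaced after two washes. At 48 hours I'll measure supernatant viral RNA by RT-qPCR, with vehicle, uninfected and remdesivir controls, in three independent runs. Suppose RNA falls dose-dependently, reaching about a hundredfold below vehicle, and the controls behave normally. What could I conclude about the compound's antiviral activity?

My first thought is that supernatant RNA depends both on how well the virus replicates and on how many healthy cells remain to make it, and nothing here measures the latter in compound-treated wells. The vehicle control covers DMSO, remdesivir shows that inhibition is detectable, and uninfected wells establish background. All three could behave normally while the compound kills the cells.

Could host damage explain a hundredfold drop? Slower growth alone probably couldn't, since losing one or two doublings costs roughly two- to fourfold. Extensive death or metabolic shutdown easily could, and at 0.5 to 1 mM for 48 hours I think that is likely. A heavily hydroxylated stilbene can oxidise in medium to give peroxide and reactive quinones. Even a tenth of an equivalent would mean 50 to 100 µM peroxide, and 2% serum offers little protection. Toxicity also rises with concentration, so dose dependence, particularly across a twofold range, doesn't distinguish the explanations.

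I also wonder whether carried-over polyphenol could inhibit the RT-qPCR. It would need to delay amplification by nearly seven cycles to explain everything. That seems unlikely after proper RNA extraction, and a spiked control RNA would reveal it.

I could therefore conclude only that treatment lowers measured viral RNA about a hundredfold, with cytotoxicity the likeliest explanation and specific antiviral activity unproven. I would run a parallel uninfected plate with identical density, serum and dosing, and titrate both plates from about 1 µM to 1 mM. I would assess viability by cell counts or ATP after washing, with cell-free compound blanks, because this polyphenol can directly reduce tetrazolium dyes or resazurin and make dead wells look alive. An antiviral claim needs RNA to fall where cells remain healthy, ideally with a CC50 at least tenfold above the EC50.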